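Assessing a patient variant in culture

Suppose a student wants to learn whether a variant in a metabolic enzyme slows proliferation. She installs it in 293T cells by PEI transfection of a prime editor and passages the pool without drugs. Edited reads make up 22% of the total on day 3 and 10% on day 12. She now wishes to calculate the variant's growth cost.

The usual first attempt is to fit a selection coefficient to the two readings. That charges the variant for any harm done by transfection. Cells that take up enough plasmid to be edited also receive the most PEI, and even a neutral edit can lose ground after 72 hours. Toxicity is the probable explanation, but support comes from limited HEK293 reporter work, and this variant could still have a real cost.

Separate the possibilities by competition. Sort single cells, let them recover, genotype them, and pool several clones of each type. Combine edited cells equally with sorted unedited cells, and in another flask with parental cells. Sequence every three days for twelve days. Constant proportions point to delivery as the source of the original decline, whereas continued loss in both flasks supports a growth defect.

If edited cells are too scarce, use a less toxic reagent, which should reduce the loss without abolishing it. Alternatively, integrate a selectable editor driven by CAG, since CMV can perform poorly after integration. Confirm that the editor is expressed before attributing weak editing to the guide.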